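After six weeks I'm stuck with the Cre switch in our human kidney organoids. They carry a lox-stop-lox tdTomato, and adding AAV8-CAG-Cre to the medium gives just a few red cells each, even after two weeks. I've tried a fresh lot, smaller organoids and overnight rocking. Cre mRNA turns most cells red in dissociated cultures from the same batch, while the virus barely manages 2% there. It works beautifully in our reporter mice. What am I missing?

The capsid is almost certainly the main problem, and I'd switch to AAV6. AAV8 is excellent in mice but often poor on cultured human cells, whereas AAV6 in the medium can transduce most cultured renal epithelial cells and much of an intact kidney organoid. Your dissociated cultures are the giveaway: the mRNA shows that the reporter switches, and the virus still fails with the tissue barrier removed. That's why smaller organoids and rocking didn't help.

I'd keep CAG-Cre and compare AAV6 against your AAV8, adding AAV2 or AAV-DJ if you want a backup, though AAV2 tends to be much weaker than AAV6 here. Start in dissociated cells at 10⁴ and 10⁵ vector genomes per cell, with Cre mRNA as the positive control. Apply overnight in a small volume of serum-free medium, and count red cells by flow at days five to seven. Leave out heparin if your recipe includes it, because it can block some capsids, particularly AAV2. Ready-made GFP vectors, read at three days, will do for this comparison if they're quicker to get.

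Take the best two into intact organoids at roughly 10¹⁰ and 10¹¹ genomes each, counting a dissociated sibling to make sure you reach 10⁵ per cell. Section them after one to two weeks and stain with LTL and for E-cadherin and nephrin, since a red surface can be mostly stroma and even AAV6 may not reach every lineage equally. If a capsid works on dissociated cells but only labels the organoid rim, access has become the limit. In that case, transduce progenitors as a monolayer or during aggregation.

Too low a dose is the next possibility, so check your genomes per cell and include a tenfold higher AAV8 well. Weak expression from the cassette is less likely, as CAG generally works in human cells and little Cre is needed. If every capsid fails at high dose, test the CAG-Cre plasmid by transfection.

If you only need the switch thrown, you may not need AAV at all. Transfect your Cre mRNA into progenitors just before aggregation, and their descendants will stay red because the recombination is permanent. If it has to happen later in intact organoids and AAV6 falls short, try adenoviral Cre or TAT-Cre protein, expecting better labelling near the surface. For even, timed switching throughout, an inducible Cre line is the dependable fallback.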